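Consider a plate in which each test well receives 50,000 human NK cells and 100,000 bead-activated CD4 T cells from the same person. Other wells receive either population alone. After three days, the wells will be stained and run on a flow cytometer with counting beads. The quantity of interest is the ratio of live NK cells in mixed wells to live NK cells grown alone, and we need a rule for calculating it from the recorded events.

Begin with what produces a CD3 signal. A T cell makes its own CD3 and is bright. An isolated NK cell shows only background. An NK cell that has touched activated T cells can carry transferred CD3, which places it in between. It may be dim for CD4 too, presumably by the same route.

Let N be the true NK count in a mixed well, and let f be the fraction pushed above a strict negative cutoff. That gate returns N(1 − f). The control count, C, suffers no such loss. Hence:

Measured ratio = (N/C) × (1 − f).

The error does not cancel. If f were one third, a true ratio of 1.5 would read as 1.0. Because both transfer and help involve contact, the missing cells are probably also enriched for responders.

We therefore need an identifier that is assigned before contact, and the procedure follows from this.

1. Label the NK cells with CFSE before plating, including the controls.
2. At harvest, separate conjugates with EDTA and pipetting. Stain for viability, CD56, CD16, NKp46, CD3 and CD4, and gate live singlets tightly.
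3. Select CFSE-positive events, allowing for halving at each division and checking background in T-only wells. Confirm NK markers. Without dye, use CD56+ cells bearing NKp46 or CD16.
4. Inspect CD3 and CD4 last. Keep negative and dim events, and reject those as bright as T cells in the same well. A cutoff from NK-only or fluorescence-minus-one controls describes background, so it would bring f straight back.
5. Convert these inclusive counts to cells per well with the beads, and calculate N/C.
6. Estimate f = 1 − (strict count/inclusive count) for each donor.

The derivation assumes that dim events are single NK cells. Supporting evidence is limited, so where populations overlap, sort those events and check them by microscopy.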